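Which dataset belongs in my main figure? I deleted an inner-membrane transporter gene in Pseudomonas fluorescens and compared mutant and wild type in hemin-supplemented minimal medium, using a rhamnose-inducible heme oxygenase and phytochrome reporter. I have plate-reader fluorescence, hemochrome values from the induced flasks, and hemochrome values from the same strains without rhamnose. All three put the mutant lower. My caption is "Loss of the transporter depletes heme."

None of them supports that caption yet, because all three come from strains equipped to degrade the molecule you are measuring. Withholding rhamnose can leave a trickle of oxygenase, which a transport mutant may handle differently from wild type. A mutant can look depleted in all your tests and prove richer in heme when the reporter is absent.

Your main figure should show empty-vector strains. Run them next to your induced and uninduced pairs, with the same hemin, medium and sampling time. Plot chemically measured heme per biomass, and give the mutant-to-wild-type ratio for each pair. Also report log(reporter ratio) − log(empty-vector ratio), with a confidence interval from biological replicates. If it is clearly nonzero, the construct influences your phenotype.

Back up the empty-vector hemochrome values with porphyrin fluorescence, subtracting an unheated sample, and disclose any conflict as unresolved. A blot for oxygenase in the rhamnose-free cells can reveal leakage.

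How often the direction flips is unknown, and the reporter remains a useful screen. Just let the empty-vector pair decide the caption.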